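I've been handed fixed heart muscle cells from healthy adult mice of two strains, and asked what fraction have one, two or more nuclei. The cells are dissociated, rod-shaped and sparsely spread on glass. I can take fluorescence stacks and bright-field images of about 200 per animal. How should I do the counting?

The easy choice is a DNA stain, which means letting separate masses of DNA testify to separate compartments. Such a proxy runs high wherever a process can halt after producing the sign but before producing the result. Arrested malaria schizonts come to mind: their Hoechst foci may be chromosome sets inside undivided nuclei, so Giemsa nuclei need a tally of their own.

But that depends on chromosomes segregating within an envelope that stays intact. Mouse cells dismantle the envelope at mitosis and rebuild it around the separated sets. A heart cell that copies its DNA without separating it has a larger polyploid nucleus, which I would correctly count once.

With no closed mitosis, the schizont problem doesn't arise. I'll stain with Hoechst, outline each cell in bright field, and count each distinct stained oval as a nucleus.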